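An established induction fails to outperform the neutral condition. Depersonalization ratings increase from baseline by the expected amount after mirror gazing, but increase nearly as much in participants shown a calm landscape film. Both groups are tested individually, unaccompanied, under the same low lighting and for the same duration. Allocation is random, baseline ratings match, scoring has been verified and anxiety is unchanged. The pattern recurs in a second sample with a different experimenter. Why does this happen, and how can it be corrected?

Most likely the control is itself a mild induction. Passively watching a calm film alone in dim light can produce detachment, particularly in people with average or high trait dissociation, so the comparison understates the mirror's effect. The expected rise after mirror gazing suggests that the induction works, while the replication and flat anxiety make chance, the experimenter and distress poor explanations. The fix is a control that keeps people mentally active, such as reading a neutral factual article in the same room and lighting for the same duration. An easy picture judgement task is another option. Neither is guaranteed to leave depersonalization flat, so check the control's own change at low, average and high trait levels, measuring the trait on a separate day.

The next possibility is that the scale is picking up relaxation, drowsiness or absorption, since a calm film can make people endorse feeling dreamy or losing track of time. Check the existing data item by item. If the film raises only those items while the mirror raises unreality and detachment from the body, preregister the more specific items for the next study and add a sleepiness rating. Score absorption separately in any case, since even reading can raise it. Expectation could also contribute, because baseline questions about unreality tell everyone what to notice. Neutral study wording and filler items reduce this.

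Which feature of the film condition matters is still uncertain. After the item check, the quickest test is to randomise people to the film in dim light, the film in normal light, reading in dim light or the mirror as before. About 25 to 30 per arm will reveal large differences. A rise with the dim film but not the normally lit one implicates the lighting, and a rise with both films but not reading implicates passive viewing. A rise in depersonalization everywhere points to expectation, repeated questioning or simply being alone, which can be followed up by omitting baseline ratings for half the participants. Ask everyone to describe the experience in their own words before the final scale, as feeling sleepy and feeling unreal read quite differently.

If the aim is simply to produce groups that differ in depersonalization, use whichever control stays flat, accepting that it tests the whole procedure. If the claim concerns the mirror itself, keep the dim film as a third arm and power for a small difference, since the mirror may add little to passive viewing in that setting. Compare reading with the film and mirror combined, then the film with the mirror.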